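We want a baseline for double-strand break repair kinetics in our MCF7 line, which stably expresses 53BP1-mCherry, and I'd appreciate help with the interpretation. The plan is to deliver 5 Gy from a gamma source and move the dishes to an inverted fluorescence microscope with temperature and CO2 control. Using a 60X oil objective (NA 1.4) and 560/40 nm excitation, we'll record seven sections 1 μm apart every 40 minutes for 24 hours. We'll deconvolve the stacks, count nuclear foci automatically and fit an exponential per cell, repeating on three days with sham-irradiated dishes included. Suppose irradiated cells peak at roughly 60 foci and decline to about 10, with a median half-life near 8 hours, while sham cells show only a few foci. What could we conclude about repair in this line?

My first question is what differs between an early frame and a late one, apart from repair. The late frame has had about 250 more exposures, so bleached foci could slip below the detection threshold. I can't assume the shams cancel this, since they have few foci to lose, although their nuclear fluorescence does measure the bleaching. To explain a fall from 60 to 10, though, fading would have to hide most foci, which probably means losing well over half the signal. That seems unlikely with modest exposures of mCherry, and persisting 53BP1 foci tend to grow larger and brighter, making them easier to detect. I'd confirm this from total nuclear intensity and by comparing counts at 24 hours with irradiated fields that haven't previously been imaged.

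Next I wonder whether undercounting is the same at both ends of the curve. Five gray produces roughly 150 to 200 breaks in a diploid G1 nucleus, and more in MCF7, so 60 foci is clearly not a count of every break. Some breaks rejoin before the first image, neighbouring foci merge, and a 6 μm stack may miss part of the nucleus. Missing a constant fraction leaves the half-life unchanged, but crowding hides more foci early on and flattens the initial decline. That could lengthen the estimate somewhat without creating the decay, and refitting without the most crowded frames would show by how much.

I'd conclude that this line forms radiation-induced 53BP1 foci and resolves most of them within a day, with a median half-life near 8 hours. The numbers fit together, since three half-lives take 60 to about 8, a little above the sham level. That is a sound baseline under these imaging conditions. I'd report it as focus resolution, which mainly reflects slower repair and disassembly of the surrounding signalling complex, and doesn't establish the pathway or accuracy of rejoining.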